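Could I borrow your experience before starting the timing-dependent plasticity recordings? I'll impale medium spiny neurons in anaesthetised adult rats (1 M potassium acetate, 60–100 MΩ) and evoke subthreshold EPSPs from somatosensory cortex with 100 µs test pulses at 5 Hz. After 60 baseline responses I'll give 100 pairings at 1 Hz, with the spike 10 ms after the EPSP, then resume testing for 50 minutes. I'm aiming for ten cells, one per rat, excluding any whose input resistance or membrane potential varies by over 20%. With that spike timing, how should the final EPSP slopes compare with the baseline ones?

With the EPSP leading the spike by 10 ms, my first thought is Hebbian potentiation and steeper final slopes, although corticostriatal synapses in vivo depend heavily on dopamine and inhibition, so even that isn't assured.

But look at the test rate. At 5 Hz, your 60 baseline responses take just 12 seconds, and 50 minutes of testing delivers 15,000 stimuli, against only 100 pairings. Could those be neutral because they're subthreshold? I doubt it. The terminals release glutamate whether or not the cell fires, and 200 ms allows incomplete recovery. Your baseline would catch synapses still adjusting, and the prolonged train would probably depress them and could induce lasting plasticity itself. Stable input resistance and membrane potential wouldn't reveal that.

So I'd expect unchanged or, more likely, smaller slopes, and you couldn't attribute the outcome to spike timing. Did you mean one pulse every five seconds? Use that, 0.2 Hz, record at least ten minutes of stable baseline, and include unpaired controls before interpreting any change.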